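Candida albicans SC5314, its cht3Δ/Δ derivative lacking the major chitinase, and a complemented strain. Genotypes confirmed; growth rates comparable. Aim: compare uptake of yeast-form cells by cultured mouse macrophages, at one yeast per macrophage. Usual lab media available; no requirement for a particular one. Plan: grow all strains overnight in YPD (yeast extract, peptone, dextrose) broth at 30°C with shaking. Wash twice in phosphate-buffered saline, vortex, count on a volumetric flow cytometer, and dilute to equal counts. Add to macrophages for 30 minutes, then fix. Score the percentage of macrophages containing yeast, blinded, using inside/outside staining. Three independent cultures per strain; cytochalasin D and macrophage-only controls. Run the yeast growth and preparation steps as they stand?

The scoring is well protected. Inside/outside staining and cytochalasin D distinguish uptake from adhesion, blinding limits bias, and independent cultures provide replication. YPD at 30°C should give yeast-form cells, and 30 minutes leaves little time for hyphae to develop.

The preparation, however, assumes that equal cytometer counts mean equal numbers of comparable yeast. Cht3 digests septal chitin so that daughters can separate from their mothers. Without it, cells can grow at a normal rate while remaining in chains or clusters, so comparable growth rates offer no reassurance. Washing and vortexing are unlikely to break a shared wall, and the cytometer will count each cluster as one event.

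This would affect the result directly. At one event per macrophage, the mutant would supply more cells in larger particles, which settle and are engulfed differently. Correcting to the true cell number would instead supply fewer particles, reducing the percentage of macrophages that meet one. Either way, a separation defect could be read as altered recognition. Complementation would restore separation too, so it would not expose the mistake.

The remedy therefore has to produce comparable particles. Gating out clusters changes only the count, while added chitinase or harsh sonication risks altering the surface under study. Growth conditions are a gentler option, since medium and growth phase influence cell separation and nothing ties this experiment to YPD. Whether another medium removes the defect has yet to be measured.

I would not run the preparation as it stands. First grow all three strains in YPD and in a defined medium such as yeast nitrogen base with glucose, and score cells per particle microscopically after the planned washes. Proceed with one shared condition that gives similar, mostly single or singly budded yeast. If neither does, this assay cannot separate altered recognition from clustering.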